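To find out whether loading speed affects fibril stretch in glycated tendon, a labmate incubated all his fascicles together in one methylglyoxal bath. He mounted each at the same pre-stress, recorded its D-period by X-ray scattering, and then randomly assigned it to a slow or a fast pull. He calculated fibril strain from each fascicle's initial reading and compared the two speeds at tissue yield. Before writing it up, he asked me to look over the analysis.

His analysis is appropriate. Percentage strain becomes misleading when the groups start at different periods, as can happen when glycated tendon is compared with untreated tendon. A shorter start then raises strain without any longer final period, and absolute D should lead the comparison.

Here every fascicle had the same incubation, and speed was assigned after the baseline was recorded. Any shortening is shared by both groups and cannot have come from the loading speed. He should keep (D − D₀)/D₀ and report the difference at yield with its confidence interval.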